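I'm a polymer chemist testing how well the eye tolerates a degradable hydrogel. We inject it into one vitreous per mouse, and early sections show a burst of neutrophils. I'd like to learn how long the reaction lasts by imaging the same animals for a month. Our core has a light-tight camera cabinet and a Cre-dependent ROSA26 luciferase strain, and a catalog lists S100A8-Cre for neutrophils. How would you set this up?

Light in these mice comes from every cell that has ever expressed Cre, along with its descendants. An eye reading therefore combines recruited cells with labeled surrounding tissue, whose glow is strong and changes between visits. With S100A8-Cre, a neutrophil-filled eye can look like its healthy partner in the live animal. Skin emission is a suspected cause. Your gel could appear harmless while provoking a substantial reaction.

1. Start with LysM-Cre, on an albino background if available. This is the most consequential choice. It marks myeloid cells generally, but is more likely to give usable contrast.

2. Run a small pilot with gel-injected and buffer-injected animals. The preference for LysM has only modest support, from uveitis, and needs checking for biomaterials.

3. Record pretreatment images. Remove mice with ocular readings beyond two standard deviations of the genotype average.

4. Freeze one lot of luciferin in aliquots. At every visit, inject it ten minutes ahead, widen the pupils with phenylephrine, and mask the snout and ears.

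5. Take the mean of three or four exposures. Three minutes apiece is a reasonable first setting, and scatter of 15–20% is ordinary.

6. Read flux from each eye and the fur between the ears. Calculate (gel eye − untreated eye) / fur for that visit. Comparing the gel eye only with its starting value would count general brightening as a reaction.

7. Accept the line if this score climbs above pretreatment and buffer values and tracks flow cytometry. Verify inflammation with optical coherence tomography. Should inflamed eyes lack contrast, image the dissected globes free of surrounding tissue. A difference seen only after dissection suggests that it was hidden in life.

Then follow the full cohort until scores return to the buffer range. The score cannot count cells or tell vitreous inflammation from irritation around the injection site, so retain some histology, and use cytometry to establish how much of the response is neutrophilic.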